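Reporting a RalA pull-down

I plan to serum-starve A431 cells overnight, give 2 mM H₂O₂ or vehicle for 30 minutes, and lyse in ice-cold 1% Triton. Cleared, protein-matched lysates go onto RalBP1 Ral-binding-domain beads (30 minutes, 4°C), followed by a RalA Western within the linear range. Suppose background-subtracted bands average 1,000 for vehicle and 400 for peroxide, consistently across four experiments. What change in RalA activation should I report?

This assay was designed for detergent lysates of cultured mammalian cells. It relies on comparable amounts of soluble RalA, preservation of bound GTP and functional bait. A431 lysate is suitable material, given the usual cold, magnesium-containing buffer.

Matching total protein does not strictly match RalA, so peroxide could lower the band through degradation or loss into the pellet. However, explaining the whole result would require about 60% of soluble RalA to disappear within 30 minutes. That is unlikely for a fairly stable, readily extracted GTPase, and blotting the inputs would confirm it.

Peroxide might also oxidise the bait, but removal of the medium, cellular breakdown and dilution during lysis should leave far too little to cause such a large loss of capture.

The ratio is 400/1,000, or 0.40. Report that peroxide reduced active, GTP-bound RalA by about 60%, to 40% of the vehicle level, measured by pull-down from equal amounts of lysate protein. Expressing this specifically as the active fraction of total RalA requires normalising to the input bands, which is unlikely to change the figure much.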